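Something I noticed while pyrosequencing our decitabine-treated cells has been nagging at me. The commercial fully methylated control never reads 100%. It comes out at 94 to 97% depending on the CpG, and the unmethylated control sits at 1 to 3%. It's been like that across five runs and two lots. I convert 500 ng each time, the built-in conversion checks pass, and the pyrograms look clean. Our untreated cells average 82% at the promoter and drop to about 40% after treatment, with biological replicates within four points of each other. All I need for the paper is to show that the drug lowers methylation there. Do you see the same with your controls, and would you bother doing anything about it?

Those readings are normal for pyrosequencing controls, and I wouldn't do anything about them. Enzymatically methylated DNA is rarely quite 100% methylated, and a little methylcytosine is converted during bisulfite treatment. At the other end, background signal and traces of unconverted cytosine readily give 1 to 3%. Consistency across five runs and two lots says your assay is stable.

A few points of compression at the extremes can't explain a fall from 82% to 40% with replicates within four points of each other. Rescaling to the controls would only make the drop slightly larger, so report the uncorrected values.

For the paper, show each biological replicate, give the individual CpGs alongside the promoter mean, and run your statistics on one mean per replicate, since neighboring CpGs aren't independent. Put the control ranges and conversion checks in the methods. A mixed standard curve would only be worth running if you later needed accurate absolute percentages or wanted to resolve small differences. You have what you need to write this up.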